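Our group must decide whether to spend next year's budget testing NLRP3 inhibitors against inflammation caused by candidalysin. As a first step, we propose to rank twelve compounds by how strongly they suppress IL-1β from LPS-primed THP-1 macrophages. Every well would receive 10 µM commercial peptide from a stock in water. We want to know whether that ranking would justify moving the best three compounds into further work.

Dissolve the candidalysin in neat DMSO and establish whether its response needs NLRP3 before you rank anything. The reason follows from how a score arises.

After subtracting vehicle background, suppression = 1 − (IL-1β with compound ÷ IL-1β without compound). A selective NLRP3 inhibitor can remove only the share of release that depends on NLRP3, so that share caps every genuine score.

The solvent changes this cap. Water leaves microparticles, and insoluble material supplies most of the activity, including NLRP3-dependent release. DMSO-prepared peptide is roughly ten times as cytotoxic, and at 1 µM its IL-1β release is independent of NLRP3. The same compound can therefore look excellent with one stock and useless with the other. Which stock better resembles fungal secretion remains unsettled.

This pattern comes from one supplier's peptide in THP-1 cells, and other labs' results are mixed, so establish the cap for your own lot:

1. Make a 1 mM stock with 302 µL of neat DMSO per mg of dry powder.
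2. Pilot doses up to 10 µM for three hours in serum-free medium, with 1% DMSO in all wells. Measure IL-1β and LDH, expecting to settle at about 1 µM or lower.
3. Compare water and DMSO preparations at 10 µM with vehicle at 200×.
4. If there are particles, centrifuge 100 µL of stock for five minutes at 100 × g. Test the upper 80 µL as it is and the lower 20 µL diluted fivefold to locate the activity.
5. Run both preparations at 0.1, 1 and 10 µM at equal DMSO, with and without one hour of 2 µM MCC950 first. Verify the inhibitor against nigericin.

If MCC950 suppresses a particle-free preparation, rank your compounds under that condition. If it suppresses only the particulate one, hold the budget until you have tested NLRP3 dependence in an infection model.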